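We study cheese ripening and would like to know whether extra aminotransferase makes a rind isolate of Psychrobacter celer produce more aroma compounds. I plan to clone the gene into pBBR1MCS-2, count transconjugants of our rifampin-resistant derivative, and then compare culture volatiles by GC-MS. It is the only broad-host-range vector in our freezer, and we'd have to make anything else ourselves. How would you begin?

Begin with the vector empty. Some Psychrobacter strains won't establish pBBR1MCS-2, so cloning first could leave you with an unusable construct. Support for that is thin and anecdotal, and findings vary by laboratory. Strain D2 accepts it, and yours may too. Since you would have to construct an alternative, test what you own first.

Grow the recipient for a day, then mate it with donor and helper for two days on LB at 22 °C. Select for three days with kanamycin at 20 µg/ml and rifampin at 50 µg/ml. Omit the donor from one control and the recipient from another. If both stay clear and you can isolate the plasmid from confirmed Psychrobacter colonies, the vector works.

If it fails, make sure your donor transfers it to a permissive host and that your selection is sound. Then try a shuttle such as pPS-BR, made by adding the 1.8-kb replication region of the Psychrobacter plasmid pP32BP2, and test it the same way. If the plain vector passes, skip that construction, clone your gene and grow the cultures with kanamycin.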